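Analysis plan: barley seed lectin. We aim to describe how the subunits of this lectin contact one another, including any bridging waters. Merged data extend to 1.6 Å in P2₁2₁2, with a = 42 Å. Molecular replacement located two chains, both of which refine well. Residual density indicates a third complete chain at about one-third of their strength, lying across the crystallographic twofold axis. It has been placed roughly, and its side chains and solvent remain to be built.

Chain C shares space with its symmetry mate. A lower contour would show both together and invite misassigned side chains and waters, so we will build it in a temporary ordered supercell.

1. We will exclude twinning, incorrect symmetry and missed superlattice reflections, each of which needs different treatment.

2. We will choose the smallest repeat that gives the occupancy without clashes. If the alternatives can alternate along a, this is a′ = 126 Å, with successive sites holding one orientation, the other and a vacancy. We will retain P2₁2₁2 after confirming that its operators generate this packing.

3. Chains A and B will be copied by 42 and 84 Å along a. Chain C will appear once, clear of its mates. All occupancies will be 1.

4. We will transform the merged data to (3h, k, l) in REINDEX, reducing completeness to one-third.

5. We will extend the free-R flags to every supercell reflection, including unmeasured ones, and preserve existing assignments. This step is essential: REFMAC5 then fills the missing 2mFo−DFc terms with calculated values, which separates the two densities. A 1.5σ contour will correspond to about 0.5σ in the original cell.

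6. Each round, we will correct C and one copy of A and B in Coot, add solvent, regenerate the translated copies and refine with NCS restraints. Difference peaks will repeat every 42 Å, so chemistry and contacts will decide their assignment.

7. We will collapse the model into the measured cell, delete duplicates and set C and its solvent to 0.33, leaving A and B at 1. After one REFMAC5 run against the original data, we will deposit this model, describe the disorder and supply the supercell model and map coefficients.

Because two-thirds of the map terms come from the model, the fit will look too good and unbuilt features will look weak. Experience with this approach is limited, so we will validate geometry and rotamers every round, then check R-free and difference density after collapsing.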